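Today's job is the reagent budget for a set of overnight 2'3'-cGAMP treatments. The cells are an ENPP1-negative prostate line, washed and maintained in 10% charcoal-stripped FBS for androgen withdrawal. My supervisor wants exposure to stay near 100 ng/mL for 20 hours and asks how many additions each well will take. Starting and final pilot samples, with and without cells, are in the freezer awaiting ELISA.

I will budget for one addition. Unlike ordinary FBS, stripped serum can lack cGAMP-degrading activity even though most protein remains. With no cellular ENPP1 either, most of the dose should last, and topping up would overshoot.

I will dilute final pilot samples exactly like starting ones, dividing 100 ng/mL by the ELISA midpoint, then calculate recovery as final over starting concentration. The evidence covers only one commercial product, so I want nearly complete cell-free recovery from our lot before placing the order.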